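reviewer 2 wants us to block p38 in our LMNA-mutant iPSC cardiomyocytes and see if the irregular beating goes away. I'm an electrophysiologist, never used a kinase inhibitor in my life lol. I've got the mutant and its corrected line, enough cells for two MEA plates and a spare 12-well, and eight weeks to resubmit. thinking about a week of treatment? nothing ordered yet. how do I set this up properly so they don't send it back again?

A week is reasonable. Order two unrelated inhibitors, such as losmapimod and neflamapimod, since agreement argues against off-target effects, plus phospho-HSP27 Ser82, total HSP27 and total MK2 antibodies.

- Use the 12-well first. In both lines, try each drug at 0.1 and 1 µM for an hour, add anisomycin (10 µg/mL, 30 minutes), and blot alongside DMSO controls with and without anisomycin. Pick the lowest dose suppressing phospho-HSP27. Other kinases can maintain that signal, so if it persists, check p38's direct substrate MK2 before raising the dose. Loss of its upper, activated band indicates inhibition.
- Put both lines on each MEA with 0.1% DMSO or either drug, ideally six wells per group and separate differentiations per plate. Refresh every 48 hours.
- Record at baseline, one hour and daily before feeding, then after washout. Immediate changes suggest channel effects.
- Prespecify beat interval variability as your endpoint, and report rate and field potential duration.

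With inhibition confirmed, even no rescue answers the reviewer.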